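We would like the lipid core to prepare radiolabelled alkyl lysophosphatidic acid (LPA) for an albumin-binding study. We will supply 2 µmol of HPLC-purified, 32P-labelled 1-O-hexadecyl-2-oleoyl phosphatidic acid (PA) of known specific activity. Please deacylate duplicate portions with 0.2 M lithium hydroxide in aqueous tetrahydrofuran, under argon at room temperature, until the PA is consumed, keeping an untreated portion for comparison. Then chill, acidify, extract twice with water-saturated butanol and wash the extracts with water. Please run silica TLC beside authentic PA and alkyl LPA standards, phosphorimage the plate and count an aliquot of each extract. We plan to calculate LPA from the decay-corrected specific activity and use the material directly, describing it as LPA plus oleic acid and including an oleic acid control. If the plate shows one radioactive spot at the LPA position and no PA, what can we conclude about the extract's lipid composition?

The phosphorimage will show only molecules that contain the labelled phosphate, so I have to infer the fate of the oleoyl chain from the chemistry. This PA has one carboxylic ester, and hydroxide should cleave it to give one alkyl LPA and one oleate. The hexadecyl chain is held by a saturated ether, which withstands both the base and brief acidification.

My first concern would be oleate ending up as an unlabelled ester. In methanolic base, methyl oleate could form and go unseen, but aqueous tetrahydrofuran supplies no alcohol. Butanol arrives only after the base has been quenched, and acid-catalysed esterification should be negligible in a chilled, wet extraction followed by washes that remove mineral acid. Appreciable oxidation also seems unlikely with a single double bond at room temperature under argon.

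I also wonder whether the phosphate could move or be lost, since a positional isomer might run with LPA and hexadecylglycerol would be invisible. In strong base, however, a phosphate monoester is an unreactive dianion, with no headgroup to expel in forming a cyclic intermediate. Migration in acid generally needs harsher treatment than this workup. Unlabelled lipid carried in with the substrate should be minor after HPLC purification, and the untreated portion will reveal radioactive breakdown products that arose independently of the base.

That leaves partitioning. Protonated oleic acid should stay almost entirely in the butanol, whereas some of the more polar LPA may escape into the washes. Counting the final extract accounts for that loss, and the decay-corrected molar specific activity still applies because each LPA retains its parent's phosphorus. The mixture may therefore be somewhat richer in oleic acid than the one to one ratio produced by the reaction, and your recovery of counts will indicate roughly how much.

With one spot at the LPA position and no PA, I would be confident that the lipid is essentially hexadecyl LPA plus roughly equimolar oleic acid, the former measured and the latter inferred. I would go ahead with the preparation, the description and the oleic acid control as proposed.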